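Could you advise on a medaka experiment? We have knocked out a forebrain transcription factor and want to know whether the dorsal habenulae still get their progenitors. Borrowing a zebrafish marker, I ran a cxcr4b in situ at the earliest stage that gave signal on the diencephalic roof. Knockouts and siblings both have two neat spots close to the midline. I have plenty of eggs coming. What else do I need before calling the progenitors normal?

First find out which organ those spots belong to. In zebrafish at 28 hours post-fertilisation (hpf), such a pair consists mainly of pineal projection neurons, which can remain when habenular progenitors are missing. Zebrafish are therefore scored at about 36 hpf and checked with brn3a at 48 hpf. Medaka develop more slowly and may use these markers differently, so calibrate the assay yourself.

1. Stain a wild-type stage series by fluorescent cxcr4b in situ, adding HuC/D antibody and a nuclear dye.
2. Trace the pineal in dorsal confocal sections. Go by anatomy, since HuC/D also labels habenular neurons.
3. Find a stage when essentially every wild type has strong cxcr4b in the habenulae flanking that outline.
4. Score knockouts at that stage, recording each side separately.
5. Check older embryos for habenular brn3a, leaving out the tectum.

Loss of both markers, with staining preserved elsewhere, would support an early progenitor defect. Your present images show epithalamic expression but leave the progenitor question open.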